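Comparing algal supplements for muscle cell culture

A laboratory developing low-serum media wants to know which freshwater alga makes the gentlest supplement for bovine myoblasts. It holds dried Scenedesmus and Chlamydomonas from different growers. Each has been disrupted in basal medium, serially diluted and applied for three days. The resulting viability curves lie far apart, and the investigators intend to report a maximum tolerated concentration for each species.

Such curves arise from everything in the jar, including the remains of the liquid in which the algae grew. Even freshwater species carry these residues after drying. Once dissolved in a lysate, they cannot be spun or filtered out, and dilution lowers the algal dose along with them. A wide gap between species may therefore shrink or vanish when the biomass is washed first.

Prepare a 10% w/v suspension in isotonic medium, mixing gently to keep cells whole. Sediment at minimal speed, retain the liquid and wash once more. Make up to the original volume, disrupt with beads at 4°C, inspect for breakage and clarify for 10 minutes at 200 × g.

Express dose as % w/v = 100 × starting grams ÷ millilitres of homogenate ÷ dilution factor. Test washed extract, unwashed extract and washes at equivalent doses for all three days. A toxic final wash calls for another round.

The responsible substances remain unidentified, and evidence for long exposures is thin. Assay protein and pigment in each fraction, since losing cell contents also reduces toxicity. Work below the washed extract's limit.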